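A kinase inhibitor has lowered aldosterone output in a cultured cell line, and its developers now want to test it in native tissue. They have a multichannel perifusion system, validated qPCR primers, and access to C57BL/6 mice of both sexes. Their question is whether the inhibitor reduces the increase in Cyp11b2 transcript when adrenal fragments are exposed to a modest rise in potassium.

Potassium induction of Cyp11b2 in isolated mouse adrenal tissue depends on the sex of the donor. Ninety minutes at 5 mM K+, from a baseline of 3 mM, gives about twice as much transcript in female fragments and no detectable increase in male fragments. The experiment should therefore use females. Choosing males to avoid the estrous cycle can leave nothing to inhibit, and pooling the sexes could cut the apparent effect by about half.

1. Allocate about six eight-week-old females each to vehicle, inhibitor, and 10 nM tacrolimus. Tacrolimus should abolish induction and serves as the inhibition control.
2. Provide a diet containing less than 0.02% potassium overnight. It is thought to lower baseline expression, but whether it is required has not been tested.
3. Trim the fat from both adrenals and quarter them, keeping each gland's pieces together in their own chamber.
4. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. Allow 30 minutes at 3 mM K+, followed by 60 minutes with the assigned treatment.
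5. Continue treatment for another 90 minutes, with one gland at 5 mM and its partner at 3 mM.
6. Extract RNA and measure Cyp11b2 and a reference gene. For each mouse, calculate ΔΔCt as the stimulated gland's normalized Ct minus the control gland's. Compare treatments on ΔΔCt, and express induction as 2^(−ΔΔCt).

Precede the main experiment with a vehicle-only pilot, which should shift by about one cycle. Its standard deviation, s, gives the group size for 80% power as roughly 16s²/d², where d is the difference in cycles to be detected. If the pilot is flat, verify sex and diet before altering the stimulus.

Evidence for the lack of response in males is sparse, and other strains or stronger or longer stimuli may behave differently. Anyone who needs male tissue should first establish induction in it, using females as positive controls.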